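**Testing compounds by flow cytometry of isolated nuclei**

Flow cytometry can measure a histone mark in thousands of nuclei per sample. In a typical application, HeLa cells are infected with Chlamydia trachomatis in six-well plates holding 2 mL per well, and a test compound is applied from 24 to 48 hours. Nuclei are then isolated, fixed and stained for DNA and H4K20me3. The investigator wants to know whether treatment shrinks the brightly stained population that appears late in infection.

The size of that population depends partly on how the cultures were fed. Exchanging the medium at 24 hours prevents some of the hypermethylation, possibly by resupplying demethylase cofactors, although the mechanism is not established. When compound and solvent both arrive in new medium, they remain comparable, but the bright population is diminished before the compound has contributed anything. Collecting more events will not expose this. Only an undisturbed infected culture will.

1. Prepare four conditions in triplicate: undisturbed, medium exchange alone, solvent and compound. Repeat the set with mock-infected cells. Standardize cell density, medium volume and feeding schedule between runs.

2. Calculate the addition as v = V × C / (S − C), where V is the culture volume, C the desired concentration and S the stock concentration. Reaching 25 µM in 2 mL takes 5 µL of a 10 mM stock.

3. Blend the stock into about 100 µL of the culture's own medium, pipette it back and rock gently. Deliver solvent the same way. Where a formulation makes exchange unavoidable, exchange compound and solvent cultures alike and retain the undisturbed set.

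4. At harvest, gate on single host nuclei and exclude bacterial material, which also binds DNA dyes. Since only some cells become hypermethylated, record both fluorescence intensity and the percentage of nuclei above twice the mean of the corresponding mock sample.

5. Verify that undisturbed infected cultures contain the bright population. Compare them with exchanged cultures to measure the feeding effect, and with solvent cultures to assess the dosing procedure. Finally, compare compound with solvent.

6. Determine inclusion fluorescence or infectious progeny in parallel wells. Methylation follows bacterial load, so a compound that restricts growth may dim nuclei indirectly.

Keeping the original medium is a reasoned precaution whose benefit should be confirmed through step 5. It may be unnecessary with other pathogens, or for harvests within the first day, when hypermethylation is rare.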